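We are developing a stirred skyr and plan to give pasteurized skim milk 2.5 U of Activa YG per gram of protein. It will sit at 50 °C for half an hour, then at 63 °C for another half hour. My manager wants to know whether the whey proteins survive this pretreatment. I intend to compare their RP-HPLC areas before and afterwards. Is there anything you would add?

Add a gel, and let it decide your answer. In milk treated this way, the preparation depletes the whey monomer bands, yet the corresponding HPLC peaks can get larger, so your comparison could falsely reassure your manager.

Take an enzyme-free portion through both temperature holds. Load it beside the treated milk, with equal protein in each lane, for non-reducing SDS-PAGE on a 4–20% gradient gel. Use milk protein standards to locate β-lactoglobulin and α-lactalbumin. If the treated bands are fainter, report monomer loss regardless of the areas. Report survival only if they match the control.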